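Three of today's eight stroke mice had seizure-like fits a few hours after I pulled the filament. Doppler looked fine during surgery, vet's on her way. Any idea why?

My best bet is large infarcts with early swelling, which can provoke seizures. Next is subarachnoid haemorrhage from filament perforation, which Doppler can miss because a bleed also lowers flow. Hyperthermia can contribute, and severe strokes also cause barrel rolling that resembles fits.

Check their temperatures and the recovery pad now, keep them quiet and separate, film an episode for the vet, and watch the other five. Prolonged or repeated fits usually warrant euthanasia.

If any are culled, inspect the skull base before perfusing. Blood means perforation, so advance less far and stop at light resistance. Otherwise, slice for TTC, though it underestimates damage this early. Huge lesions would argue for a shorter occlusion. If they include hippocampus or thalamus in C57BL/6 mice, try preserving posterior cerebral flow with a short coating and an open common carotid, temporarily tying the pterygopalatine instead. This may not hold everywhere, so pilot it. With three in one day, also check for a new filament batch or dosing error, especially local anaesthetic.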